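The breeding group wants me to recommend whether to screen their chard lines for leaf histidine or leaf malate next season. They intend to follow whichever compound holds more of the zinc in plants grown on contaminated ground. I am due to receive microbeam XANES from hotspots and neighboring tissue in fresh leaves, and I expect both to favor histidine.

A season's screening will rest on a whole-leaf claim, and these spectra describe only the places measured. Their agreement wouldn't settle it. In high-zinc spinach, similar-looking points can accompany histidine-like hotspots and malate-like ground leaf, so I should check chard before committing anyone's time. I'll list the points as local findings with their relative zinc levels and request bulk spectra at the same beamline, taken before and after grinding, with the same calibration and standards. I will recommend a screening target once I have the bulk fit.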